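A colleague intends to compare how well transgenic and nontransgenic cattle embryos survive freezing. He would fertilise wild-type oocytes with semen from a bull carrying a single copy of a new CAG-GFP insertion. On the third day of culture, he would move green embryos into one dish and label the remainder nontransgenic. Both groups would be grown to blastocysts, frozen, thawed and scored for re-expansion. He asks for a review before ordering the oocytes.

The nontransgenic label needs evidence. In mouse embryos, paternal PGK-driven reporters at Pou5f1 and Sox2 start out weak despite their constitutive promoter. Whether CAG does likewise in these cattle is unsettled, but if it does, carriers would enter his controls and blur any survival difference. He should image a pilot batch individually at fixed settings, daily from day three through the late blastocyst stage, score each embryo, and then genotype it by PCR. If colour never matches genotype, he needs another marker. Otherwise, he should sort at the first stage where they agree.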